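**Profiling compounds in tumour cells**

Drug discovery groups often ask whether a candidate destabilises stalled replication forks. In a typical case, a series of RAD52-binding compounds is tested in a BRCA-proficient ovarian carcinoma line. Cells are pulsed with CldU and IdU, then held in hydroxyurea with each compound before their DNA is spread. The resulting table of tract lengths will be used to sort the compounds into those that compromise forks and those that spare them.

Digest the cells with S1 nuclease before classifying any compound as sparing forks. Permeabilise them for 5–10 minutes in a sucrose buffer containing 0.5% Triton X-100, wash, and apply 20 U/mL S1 in zinc-containing acetate buffer at pH 4.6 for 30 minutes at 37°C. Wash again, then scrape, pellet, lyse and spread. Give every condition a partner that receives buffer alone.

Digestion matters because antibodies need only one labelled strand to trace a tract. If a compound allows resection of just one strand of a reversed fork's arm, ordinary fibres look normal and the compound is misclassified. S1 destroys the unpaired remainder, making the loss measurable.

Score IdU lengths in dual-labelled fibres against vehicle controls digested in the same way. Shortening that appears with S1 and is prevented by 50 µM mirin during arrest points to MRE11-dependent degradation. Because gaps and resected breaks can confuse this reading, verify nascent-strand exposure by non-denaturing IdU staining and check for breaks with neutral comets. Fibre evidence for RAD52 inhibitors is sparse, so establish the effect separately for each compound.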